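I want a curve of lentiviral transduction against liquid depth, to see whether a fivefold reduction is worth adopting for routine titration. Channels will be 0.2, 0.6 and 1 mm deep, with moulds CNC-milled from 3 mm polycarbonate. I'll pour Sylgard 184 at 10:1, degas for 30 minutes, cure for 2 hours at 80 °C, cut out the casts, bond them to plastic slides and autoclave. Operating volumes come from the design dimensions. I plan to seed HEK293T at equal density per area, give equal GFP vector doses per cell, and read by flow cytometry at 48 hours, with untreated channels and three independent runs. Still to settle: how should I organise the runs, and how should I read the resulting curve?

Run all three depths together on each of three days, using one cell suspension and vector aliquot per day, with randomised positions and identical feeding times. Plot Poisson-corrected titre against depth, normalised to that day's 1 mm channel. Adopt 0.2 mm if its gain is consistent and repays the handling.

Pairing within days removes variation in cells and vector. Doses giving roughly 5–30% GFP-positive cells avoid saturation. Design dimensions are adequate, because silicone shrinkage of roughly 1–2% and milling errors of a few tens of micrometres are small against a fivefold range. Expect titre to rise as depth falls, probably less than fivefold, since diffusion is only one limit on transduction.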